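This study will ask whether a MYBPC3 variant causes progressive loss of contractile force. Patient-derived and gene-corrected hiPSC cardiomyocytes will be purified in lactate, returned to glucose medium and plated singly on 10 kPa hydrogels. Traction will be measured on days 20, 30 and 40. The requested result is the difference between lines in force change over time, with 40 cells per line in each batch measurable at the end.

The return to glucose comes just before three weeks of single-cell tracking. In this format, it can yield large, strong cells on day 20 that weaken and drop out sooner than cells maintained in lactate. Such a decline could obscure a variant effect, or resemble one if the lines respond differently to the medium. The pattern is known in WTC-11 cells and results differ between laboratories, so we will check both study lines before estimating the genotype effect.

1. One batch of each line will be split between glucose medium and glucose-free RPMI 1640 with glutamine, B27 and sodium DL-lactate, beginning at 4 mM.
2. About 100 cells per line and medium will be followed at 1 Hz through all three sessions. No medium will be selected from day 20 values alone.
3. Detached and non-beating cells will be recorded separately, with a terminal live/dead stain. Dropout will not be equated with death.
4. Any lactate advantage will be confirmed in a further batch of each line.
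5. Starting numbers will equal 40 divided by the pilot's retained fraction. The provisional figure is 120 per line per batch, since about two thirds can be lost even in lactate.
6. In the main study, each cell's day 40 force will be divided by its day 20 force. Geometric means of these ratios will be compared between lines across batches. Counts and geometric mean force will accompany every time point, because the ratios describe only cells that stay measurable.

Both lines will receive the same medium in the main study. If the pilot shows mainly detachment, or poor performance in both media, we will correct adhesion and then try a mixed-fuel or fatty acid medium. We will retain glucose if it is equal or better, and omit the return to glucose if lactate better preserves force and retention in both lines.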